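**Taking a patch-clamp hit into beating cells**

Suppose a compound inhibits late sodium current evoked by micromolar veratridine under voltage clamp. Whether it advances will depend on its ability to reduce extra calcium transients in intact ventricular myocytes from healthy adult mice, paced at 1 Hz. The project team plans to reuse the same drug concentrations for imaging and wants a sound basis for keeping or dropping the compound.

A fair verdict requires cells that remain rescuable, so lower the starting veratridine dose to 20 nmol/L. This elicits unpaced transients in such myocytes within minutes. Stronger doses appear to overload them with calcium permanently, which could get a useful compound discarded. Before reusing the patch-clamp concentration, run it, 20 nmol/L and vehicle on a few separate cells from the same isolations for the assay's full length, counting extra transients and hypercontracted cells. Decide the compound's future at a dose where cells survive and events stay above vehicle.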